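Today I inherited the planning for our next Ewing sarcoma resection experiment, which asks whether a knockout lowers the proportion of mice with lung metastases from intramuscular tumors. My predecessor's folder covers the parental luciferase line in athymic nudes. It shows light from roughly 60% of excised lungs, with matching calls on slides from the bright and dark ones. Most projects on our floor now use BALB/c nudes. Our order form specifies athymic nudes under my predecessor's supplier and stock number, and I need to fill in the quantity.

Can I carry the 60% forward? I could not if we were changing host, because another nude strain can have much smaller lung deposits with no obvious change in how many animals are affected. Imaging could then miss nearly everything, and I would have to build the experiment around histology. But our order is for the very stock in the folder, where images and slides agree. What the neighbours use has no bearing on it.

I will therefore score by ex vivo luminescence as before. The smallest effect we care about is a halving, from 60% to 30%. The standard two-proportion calculation, with 80% power and a two-sided 5% test, gives about 42 evaluable mice in each group. Allowing for a tenth to be lost makes that 47, so I will enter 94.

Surgery volume, follow-up and camera settings will stay as they were, and a colleague will code the images. Detection is not consistent from one lab to another, so I will check our controls against the folder when they come through. The design needs no other change.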